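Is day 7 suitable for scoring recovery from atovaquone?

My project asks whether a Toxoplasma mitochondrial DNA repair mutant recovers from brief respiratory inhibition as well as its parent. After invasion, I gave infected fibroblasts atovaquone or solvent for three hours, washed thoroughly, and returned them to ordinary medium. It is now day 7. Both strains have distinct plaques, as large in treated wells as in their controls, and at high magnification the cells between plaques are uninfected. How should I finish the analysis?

Plaques like these arise when parasites resume growth after washout and go through repeated rounds of invasion and lysis. Each one represents roughly one parasite that recovered, which is what you want to count. Day 7 is suitable.

A week can be too short when atovaquone stays on throughout the assay. A repair mutant may then survive but grow so slowly that it leaves clusters of healthy vacuoles with no clearing, and treated plates may need about 12 days. Your drug came off after three hours. The plaques have reached their usual size, and there are no lagging clusters between them, so you can finish in the ordinary way.

1. Fix treated and solvent wells for both strains today, before neighboring plaques merge. Aspirate the medium, rinse gently with PBS, and cover the monolayers with methanol.
2. Stain with crystal violet, rinse away the excess, and let the plates dry.
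3. Count every plaque under a stereomicroscope, including any small ones. If possible, have someone code the plates so that you do not know which strain you are scoring.
4. Average the replicate wells and calculate percent recovery as 100 × treated plaques / solvent plaques. Use each strain's own solvent wells, since the strains may differ in plating efficiency even without drug.
5. Repeat with independent parasite preparations, keeping the concentration, pulse length and washes the same. Compare the strains using one recovery value per strain from each experiment, and show the spread.
6. Report the concentration, the three-hour exposure and the day of fixation.

Describe the result as recovery after an atovaquone pulse. Survival under continuous inhibition is a different property, so keep your conclusion to the question you tested. For that question, your current plates need no extra time.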